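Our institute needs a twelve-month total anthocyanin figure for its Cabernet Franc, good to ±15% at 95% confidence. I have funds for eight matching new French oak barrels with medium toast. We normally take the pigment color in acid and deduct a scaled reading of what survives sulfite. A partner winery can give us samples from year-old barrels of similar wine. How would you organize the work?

Pilot HPLC or the pH-differential assay alongside your usual assay before ordering any oak. After a year, much of the pigment may be polymerized, so your deduction leaves little behind and exaggerates modest differences. Matching barrels can then show a coefficient of variation (CV) of 30–50%, roughly ten times that of total phenols.

Ask your partner for a separate sample from as many barrels as possible. Split each between the assays, measure in triplicate, and compute each assay's CV across barrel averages. Then solve n = (t × CV/15)², using the 95% t value for n − 1 degrees of freedom, and round up.

If the CV is 37%, your eight barrels deliver only about ±31%, and you would need around 26. If another assay achieves 10%, five will do. Such low values are plausible, but they rest on little evidence and nobody knows why the assays differ, which is why you need split samples.

Should every assay scatter widely, seek more barrels or agree on a looser target. Either way, publish the interval your own barrels yield.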